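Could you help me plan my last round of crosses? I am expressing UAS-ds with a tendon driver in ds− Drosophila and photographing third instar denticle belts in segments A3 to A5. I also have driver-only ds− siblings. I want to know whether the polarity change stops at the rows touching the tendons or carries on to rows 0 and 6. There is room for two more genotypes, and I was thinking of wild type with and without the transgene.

Use those slots for ft− with driver and UAS-ds, and ft− with driver alone. Without Fat, Ds cannot form bridges, yet distant rows can still shift. Your sibling comparison would mistake such shifts for propagation. Each mutant needs its own baseline because their starting patterns differ.

Score each row blind as (anterior − posterior)/(all denticles). Calculate the transgene's effect in ds−, then subtract its effect in ft−, with a confidence interval across larvae. Accept row 0 or 6 only if a shift toward the tendon remains and its neighbour, row 1 or 5 respectively, also responds.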